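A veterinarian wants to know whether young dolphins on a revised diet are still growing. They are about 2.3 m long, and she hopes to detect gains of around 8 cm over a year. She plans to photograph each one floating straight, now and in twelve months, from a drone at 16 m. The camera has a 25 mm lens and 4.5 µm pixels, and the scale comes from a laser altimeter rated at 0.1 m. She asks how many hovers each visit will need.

At 16 m, laser error will largely determine her workload. A count of n pixels gives length L = npH/f, for pixel pitch p, height H and focal length f, all in metres. Height error s therefore contributes relative error s/H, while k pixels of marking error contribute kpH/(fL). Adding independent variances, with constant variation c, gives:

CV² = (s/H)² + (kpH/(fL))² + c².

Setting the derivative to zero gives H = √(Lfs/(kp)).

Tilt and faulty water returns can make s about 0.35 m despite the rating. With k = 2, the optimum is 47 m, and for small c, CV falls from about 2.2% to 1%.

Growth is a difference between two means, so N independent hovers per visit give a standard error of L × CV × √(2/N). Reducing that to 2 cm takes about thirteen hovers at 16 m, but three at 47 m.

This value of s is tentative. She should calibrate the lens, correct tilt and spurious readings, and fit s and c using a known float at several permitted heights, obtaining k by repeated marking. Fresh flights should confirm bias and CV before she fixes N.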